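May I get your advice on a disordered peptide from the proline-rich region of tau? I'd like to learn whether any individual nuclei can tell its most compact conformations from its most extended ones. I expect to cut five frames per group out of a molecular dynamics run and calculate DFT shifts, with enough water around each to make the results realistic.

Each calculated shift comes from one frozen peptide geometry and one frozen set of waters, whereas a spectrum averages over countless arrangements. With five frames per group, including waters gives better absolute amide proton shifts but takes away most of the separation. Scatter among those frozen arrangements is the suspected explanation.

Put your frames through UCBShift-X, SPARTA+ or PPM before anything else. They distinguish these states better than DFT at much lower cost. Calculate S = |mean₁ − mean₂| / √[(s₁² + s₂²)/2], where s is each group's standard deviation. Do this for every nucleus, since atom type won't identify the few exceeding 3.29.

For any DFT you still need, default to COSMO continuum with a dielectric constant of 78.4, accepting low amide proton shifts. The picture is mixed across labs, so select several residues now and run the same frames with and without waters within 4 Å. Move to other residues if both versions fail. Keep waters where S stays useful and undiminished, and leave them out if S falls consistently.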